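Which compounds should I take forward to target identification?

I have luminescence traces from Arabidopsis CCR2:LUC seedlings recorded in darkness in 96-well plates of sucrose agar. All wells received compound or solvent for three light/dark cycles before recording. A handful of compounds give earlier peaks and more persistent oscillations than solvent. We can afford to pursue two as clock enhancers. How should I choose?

Retest your hits with the shortest workable time in the wells before choosing. Three cycles there can damp control rhythms, make about one seedling in four unfittable, and delay peaks by roughly an hour per cycle. A compound that merely prevents this decline will look like a clock enhancer, even beside a matched solvent control.

Run solvent controls with zero, one, two and three cycles in the wells, all equally old at recording. This also checks an effect whose evidence is still limited. Test each hit beside controls with exactly the same stay, adding seedlings to cover failures.

Fit a shared window of at least three cycles. Report the failure percentage, and average relative amplitude error with every failure set to 1, so that lower scores mean stronger rhythms. Plot that score, damping and second-peak phase against the stay.

If a hit only restores the zero-cycle values, it may be preventing deterioration. Favor hits that still help when controls are healthy. Check period too, since salicylic acid, for example, can both limit the decline and shorten period.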